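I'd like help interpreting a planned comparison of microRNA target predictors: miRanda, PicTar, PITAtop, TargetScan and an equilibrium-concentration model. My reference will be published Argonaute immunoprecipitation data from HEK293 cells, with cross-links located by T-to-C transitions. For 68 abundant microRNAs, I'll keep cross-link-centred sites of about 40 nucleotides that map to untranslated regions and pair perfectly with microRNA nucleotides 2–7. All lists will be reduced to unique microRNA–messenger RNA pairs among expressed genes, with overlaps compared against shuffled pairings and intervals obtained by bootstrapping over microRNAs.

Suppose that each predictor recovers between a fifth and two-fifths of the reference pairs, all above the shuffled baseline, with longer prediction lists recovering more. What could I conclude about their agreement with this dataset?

Pairing at nucleotides 2–7 is a permissive seed definition, so I would first ask how much it loosens your reference. A given hexamer occurs by chance in roughly 1% of 40-nucleotide windows. Across 68 microRNAs, some sharing seeds, that will produce an appreciable number of wrong assignments, alongside real but weak sites. Predictors that favour seven-nucleotide matches will miss many of these, so a stricter reference would probably raise the recovery percentages.

To overturn your reading, though, those matches would have to create the appearance of agreement. Every window already has cross-linking evidence of Argonaute contact, the microRNAs are abundant, and all five predictors face the same reference. Wrong assignments mostly add pairs that the selective predictors do not list, which dilutes their overlap. Since you are asking about agreement with this dataset, the six-nucleotide rule is a reasonable definition to state and keep.

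You could conclude that all five predictors show partial agreement with the seed-matched Argonaute sites in HEK293 cells, exceeding that of shuffled pairings. Each recovers 20–40% of the reference pairs and therefore misses 60–80%. Bootstrap intervals for the excess over shuffling will show how consistently that holds across microRNAs.

The rise in recovery with list length is what you would expect from making more predictions, so the highest recovery does not identify the best method. Report each list's size, the fraction of the reference it recovers, the fraction of its predictions found in the reference, and its enrichment over its own shuffled baseline. If you want a ranking, compare equal numbers of top-scoring predictions. The supported finding is modest, above-baseline agreement for every method, with broader coverage coming from longer lists.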